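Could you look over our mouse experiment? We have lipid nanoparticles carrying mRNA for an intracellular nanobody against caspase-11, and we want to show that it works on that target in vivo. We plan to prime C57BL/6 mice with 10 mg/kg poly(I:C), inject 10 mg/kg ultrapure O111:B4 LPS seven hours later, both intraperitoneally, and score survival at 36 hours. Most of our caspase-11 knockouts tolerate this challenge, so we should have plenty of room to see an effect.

Reset the challenge before testing the particles. At 10 mg/kg, primed mice may still need TLR4 to die, so a formulation that only interfered with that receptor could produce exactly the rescue you hope for.

Keep your priming schedule, and try LPS doses near 25 mg/kg in PBS in wild-type, *Tlr4*−/− and *Casp11*−/− animals. That starting point reflects a single colony, and yours may differ. Use the smallest dose that dependably brings the *Tlr4*−/− group to humane endpoints, provided the *Casp11*−/− group retains an advantage. If none does, choose another readout.

Your window will shrink, with perhaps one caspase-11 knockout in four surviving. Leave the dose there, and use the pilot times to power a log-rank test. Track temperature and extend observation past 48 hours, because a 36-hour cutoff can miss the slower deaths without TLR4.

Finally, compare your particles with vehicle and irrelevant-nanobody particles in wild-type and *Tlr4*−/− mice. Benefit in the latter is your key evidence. Pair it with binding data, since blocking gasdermin D could look similar.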